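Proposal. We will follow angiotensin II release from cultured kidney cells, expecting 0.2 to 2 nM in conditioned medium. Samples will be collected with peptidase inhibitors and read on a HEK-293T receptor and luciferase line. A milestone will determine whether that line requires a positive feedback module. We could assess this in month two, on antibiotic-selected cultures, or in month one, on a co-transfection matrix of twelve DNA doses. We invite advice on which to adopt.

Review. The earlier milestone would judge a detection limit in cells whose gene dosage is uncontrolled. A matrix looks thorough, but it varies the average between wells while leaving large differences among the cells within each. Such differences probably distort both leak and induction, and so every condition can mislead in the same direction.

For this receptor and host, the direction is pessimistic: the transient EC50 can sit above a hundred nanomolar when the design is capable of subnanomolar performance. The mechanism hasn't been isolated, but the practical danger is clear. The whole expected range would appear to lie at the foot of the curve, and the project would pay for a feedback module on false grounds.

I recommend month two, with the text stating that transient sensitivity will not trigger amplification. Specify that the selected cultures carry at least the receptor as an integrated transposon, following about ten days of selection. The reporter may still be transfected. Fit the pool's EC50 from triplicate 24-hour exposures spanning 1 pM to 10 µM, and compare log EC50 across independent runs. Because even a low EC50 doesn't guarantee detection of the weakest samples, require graded signals from 0.2 to 2 nM in the sample medium, all above the vehicle mean plus three standard deviations. Reserve the feedback module for the case in which stable cells fail that test.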